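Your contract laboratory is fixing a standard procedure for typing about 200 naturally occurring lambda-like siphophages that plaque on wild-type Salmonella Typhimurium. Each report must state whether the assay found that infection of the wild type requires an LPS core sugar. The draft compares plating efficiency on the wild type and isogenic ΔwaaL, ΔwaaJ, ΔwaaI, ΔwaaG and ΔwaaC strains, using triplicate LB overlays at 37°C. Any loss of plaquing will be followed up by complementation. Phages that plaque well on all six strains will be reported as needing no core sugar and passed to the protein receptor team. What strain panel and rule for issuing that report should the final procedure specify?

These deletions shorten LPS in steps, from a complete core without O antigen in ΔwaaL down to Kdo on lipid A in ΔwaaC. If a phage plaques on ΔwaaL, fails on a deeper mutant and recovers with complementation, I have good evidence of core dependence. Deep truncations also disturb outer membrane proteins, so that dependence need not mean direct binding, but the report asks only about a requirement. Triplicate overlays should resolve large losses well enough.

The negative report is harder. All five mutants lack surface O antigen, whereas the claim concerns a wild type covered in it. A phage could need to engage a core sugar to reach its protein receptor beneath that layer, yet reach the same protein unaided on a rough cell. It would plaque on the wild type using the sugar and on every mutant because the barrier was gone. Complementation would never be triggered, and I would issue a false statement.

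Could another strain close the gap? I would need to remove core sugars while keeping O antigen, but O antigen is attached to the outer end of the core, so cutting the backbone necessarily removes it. I have been assuming that removing a core sugar means cutting the backbone. The core also has side branches, and deleting waaB removes a galactose that lies off the chain carrying O antigen. If that mutant stays smooth, the protein stays covered, and failure to plaque reveals just the dependence my truncations could hide.

Whether the remaining enzymes will finish an unbranched core is beyond what I can deduce. There is limited experimental evidence that Typhimurium ΔwaaB can keep its O antigen, and comparing LPS ladders would show whether mine does. It tests only one residue, so good plaquing would leave the backbone unresolved. A loss, however, would overturn the draft report, which justifies one extra strain even though I cannot say how often it will happen.

I will add ΔwaaB and confirm its ladder, to reduce the risk of hidden dependence. A complemented loss there will be reported as a wild-type core requirement regardless of the rough strains. Phages plaquing on all seven will go to the protein team as "branch galactose not required; other core requirements in the wild type unresolved."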